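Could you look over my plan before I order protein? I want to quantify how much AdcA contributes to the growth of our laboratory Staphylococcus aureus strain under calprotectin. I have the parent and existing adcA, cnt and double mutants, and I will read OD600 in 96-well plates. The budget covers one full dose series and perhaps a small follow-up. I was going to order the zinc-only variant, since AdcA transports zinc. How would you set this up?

Spend the budget on wild-type calprotectin. That choice matters more than anything else in the plan.

The site disabled in your proposed variant normally captures manganese and ferrous iron as well as zinc. Leaving those metals available seems to make staphylopine a poorer source of zinc, and your adcA mutant depends on staphylopine. You could obtain a convincing defect even if the mutant keeps pace with its parent against native protein.

1. Prepare one batch of 38% tryptic soy broth in buffer, containing about 2 mM calcium and 1 µM each of added zinc and manganese. Do not add surplus manganese, which could undo the benefit of using wild-type protein.
2. Include blanks, protein-free wells and doses ranging from no effect to strong inhibition of the parent. Use independent cultures of all four strains.
3. From blank-corrected readings, compute R = treated OD600/untreated OD600. Give the defect as 1 − R(mutant)/R(parent) for each dose, and never pool different proteins.
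4. If the adcA defect is near zero, examine the cnt and double mutants. Poorer growth of the double than of either single shows that the systems overlap.
5. Use the follow-up money for both single-site variants at the same concentration. Their nominal zinc capacities match, so a defect seen only with the zinc-only protein implicates the metals it leaves behind.
6. If any protein remains, hold it and zinc constant while raising manganese and iron in separate series. A growing defect would support interference, although these metals may also injure zinc-starved cells by other means.

The variant effect rests on little evidence, and neither the mechanism nor the metal responsible is settled. Your follow-up will show whether it applies to your strain. Whatever it shows, quote the wild-type series as AdcA's contribution against calprotectin, and describe the zinc-only result as its contribution when other metals stay accessible.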